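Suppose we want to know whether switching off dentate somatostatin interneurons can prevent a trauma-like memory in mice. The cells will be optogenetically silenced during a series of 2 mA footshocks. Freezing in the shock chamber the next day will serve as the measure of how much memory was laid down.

The silencing is present during learning but absent at testing. Conditioned freezing requires both storage and retrieval, and shock-paired silencing leaves an association that renewed silencing brings out. Low laser-off freezing therefore cannot establish prevention.

It follows that we must restore the silencing, bracketed by darkness to show reversibility: OFF-ON-OFF, with rise = ON freezing minus preceding baseline, compared with fluorophore-only and light-free-training controls. Natural recall can mask that rise, requiring a novel chamber, while retrieval might need the original surroundings, requiring those too. Since outcomes vary by laboratory, we will test our own mice in both, in counterbalanced order.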